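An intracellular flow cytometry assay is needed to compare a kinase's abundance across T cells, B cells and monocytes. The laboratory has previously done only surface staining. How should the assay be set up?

Use your usual surface stain, followed by formaldehyde fixation, saponin permeabilization and a directly conjugated antibody against the total kinase. Choose a flow-validated monoclonal, ideally knockout-tested, in PE or Alexa Fluor 647.

- Stain one million PBMCs with a fixable viability dye in protein-free PBS.
- Block Fc receptors, then stain CD3, CD19 and CD14 (for human cells) for 20 minutes at 4°C.
- Wash and fix in 2 to 4% methanol-free formaldehyde for 15 minutes at room temperature.
- Permeabilize for 15 minutes in 0.1% saponin with 0.5% BSA, then add titrated kinase antibody for 30 to 60 minutes.
- Wash twice in saponin buffer, since permeabilization is reversible, and resuspend in ordinary staining buffer.

Monocytes have higher autofluorescence and nonspecific binding, so subtract each population's own fluorescence-minus-one median from its kinase median. That control doesn't establish specificity, so also test knockout or known negative cells. Collect at least 5,000 cells per population from five or six donors with fixed settings, and compare within donors.

For a nuclear kinase, a transcription factor buffer kit usually works better. Cold 90% methanol suits many phospho-epitopes, but damages PE, APC and some surface epitopes.

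Monocytes are also larger, so more kinase per cell needn't mean a higher concentration. A western blot of sorted populations, normalized to total protein, helps check this. Even a specific antibody may reach its epitope more easily in one fixed cell type than another, so before reporting brightness as abundance, confirm the ranking with a clone against a different epitope or with blot lanes loaded by equal cell number.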